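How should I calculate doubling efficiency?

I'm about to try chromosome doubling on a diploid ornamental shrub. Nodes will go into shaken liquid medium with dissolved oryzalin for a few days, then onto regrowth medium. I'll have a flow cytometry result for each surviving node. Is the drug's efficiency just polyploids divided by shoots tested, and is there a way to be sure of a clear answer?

The polyploids in such a count are those the drug induced plus any that would have turned up regardless. One accession of Escallonia rosea gives a few tetraploids and mixoploids after shaking with solvent alone. Check for that in your shrub, as it could make a useless treatment look mildly effective.

Split one stock at random between oryzalin and drug-free jars, using several of each and equal solvent, agitation and time. Start enough nodes to leave about 60 controls after heavy losses. Read one shoot per survivor, then calculate treated fraction minus control fraction with a confidence interval, separately for tetraploids and mixoploids.

Is that sure to work? It does account for background, whether that comes from the stock, the handling or ordinary regrowth. It doesn't guarantee a clear verdict, because a small drug effect can be lost in sampling noise, and it won't identify the background's source.

Claim a clear excess as oryzalin's contribution. Without one, or a clear rise with dose, report the polyploids as recovered and withhold the efficiency claim.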